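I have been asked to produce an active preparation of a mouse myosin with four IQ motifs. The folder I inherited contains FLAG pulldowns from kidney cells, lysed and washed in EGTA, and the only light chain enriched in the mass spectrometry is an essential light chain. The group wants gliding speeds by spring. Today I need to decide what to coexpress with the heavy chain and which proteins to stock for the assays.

The natural first move is to coexpress the essential chain and add plenty more to the assay. But those beads only tell me what dissociates slowly. Calmodulin could fill most of this lever in EGTA and still wash away completely. Extra essential chain might then compete for its sites and slow my motor.

So I'll run parallel pulldowns in 1 mM EGTA and 1 mM calcium, each against an IQ deletion. Whatever appears, I'll coexpress calmodulin alongside the essential chain and keep free calmodulin present during purification.

The deciding experiment is add-back in EGTA. I'll measure gliding across 0–10 µM calmodulin, then titrate the essential chain, then both. If calmodulin rescues speed and extra essential chain erodes that gain, I'll supply the essential chain only by coexpression and saturate the assay with calmodulin. Calcium stays out of that buffer, since it can slow myosins.

This pattern rests on few data, so my titrations must decide. Before claiming a native composition, I'll also need chain ratios, the complex's mass and IQ-dependent recruitment in cells.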